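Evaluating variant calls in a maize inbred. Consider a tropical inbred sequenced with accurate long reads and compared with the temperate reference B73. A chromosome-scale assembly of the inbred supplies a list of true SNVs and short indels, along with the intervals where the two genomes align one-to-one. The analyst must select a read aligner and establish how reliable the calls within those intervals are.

Restricting scoring to trusted intervals does not control which reads enter them. Sequence absent from B73 contributes confidently misplaced reads, so an inbred can score worse than a repeat-poor polyploid. Repeat-aware alignment is no cure: Winnowmap2, level with minimap2 in humans, tends toward lower F1 in such plants. Prefer minimap2, but verify this lightly tested ranking.

To expose the cause, simulate tenfold and thirtyfold coverage from the inbred's assembly. Call variants before and after discarding reads with half or less of their length originating in one-to-one intervals. Misplacement is implicated when precision recovers and stops deteriorating with coverage.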